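How can a tool aimed at glia cause blood vessel cancer? One mouse GFAP-CreER line also deletes genes in rare cells lining skin vessels, which form tumors when certain suppressors are lost. Surveys staining only for expected cell types miss them.

Thin sections of gerbil cochlea can likewise hide the hair cells labelled by a vector with a supposedly neuronal promoter, an effect possibly due to high local dose. Each tool seems selective until someone examines everything it touches.

**Exercise**

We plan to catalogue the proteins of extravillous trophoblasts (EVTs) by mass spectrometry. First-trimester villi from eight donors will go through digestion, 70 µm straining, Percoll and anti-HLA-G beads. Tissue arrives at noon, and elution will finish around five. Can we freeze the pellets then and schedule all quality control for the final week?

**Solution**

The schedule trusts one selective reagent without a survey of its catch, so any unexpected material will be recorded as the target. The beads stand where the two promoters stood, and syncytiotrophoblast fragments replace the vessel cells and hair cells. These weakly HLA-G-positive bodies get through the preceding steps and are retained, possibly with help from physical trapping. Their proteins would enter the EVT catalogue, and agreement among donors would not expose the error.

Fixed tissue can be surveyed later, but this mixture must be resolved while intact. Book microscope time on every isolation day. With the eluate on ice, score several hundred Hoechst-stained objects, then pipette the large multinucleated fragments away from the small mononucleated EVTs. Do this for each donor, since fragment numbers probably depend on digestion, and freeze only after a recount.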